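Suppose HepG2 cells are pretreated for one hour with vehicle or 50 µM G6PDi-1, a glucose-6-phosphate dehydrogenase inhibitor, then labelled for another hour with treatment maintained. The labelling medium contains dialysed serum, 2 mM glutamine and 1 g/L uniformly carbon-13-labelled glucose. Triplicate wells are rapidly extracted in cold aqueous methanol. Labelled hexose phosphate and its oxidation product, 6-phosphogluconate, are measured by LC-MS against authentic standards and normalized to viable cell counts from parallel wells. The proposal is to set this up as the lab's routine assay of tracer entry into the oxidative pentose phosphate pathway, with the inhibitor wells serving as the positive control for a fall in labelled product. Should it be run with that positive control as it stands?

If this assay reports entry through G6PD, I expect labelled hexose phosphate to stay plentiful in the inhibitor wells while M+6 6-phosphogluconate falls. What else could give me that fall? Reduced glucose uptake or phosphorylation could, but labelled hexose phosphate would drop too, and I am measuring it. Cell loss is covered by the parallel viable counts. The hexose phosphate peak may include isomers, but glucose and fructose 6-phosphate exchange quickly, so it remains a fair check on precursor supply.

Could label reach the product another way? The non-oxidative branch labels pentoses, but getting back to 6-phosphogluconate requires carboxylation with mostly unlabelled CO2, which would give M+5. Direct glucose oxidation through gluconate could leave some M+6 background, but that would not manufacture a fall.

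Next I wonder whether real inhibition could be hidden. A small pool can become almost fully labelled within an hour even at reduced flux, so fractional enrichment might barely move. However, I am measuring the amount of labelled product per cell. The inhibitor restricts its supply while 6-phosphogluconate dehydrogenase keeps consuming it, and any rise in NADP+ favours that consumption. The amount should therefore fall, though not necessarily in proportion to flux.

Spare G6PD capacity could blunt the response, but 50 µM is far above the compound's submicromolar potency against the enzyme, and I do not need a complete block. Inhibition is reversible, but treatment continues through labelling, and rapid cold extraction leaves little chance for rebound. Dialysed serum avoids diluting the tracer, and about 5.5 mM glucose will not run out in an hour.

I expect a clear fall in labelled product, and the measurements already planned distinguish G6PD inhibition from the plausible alternatives. I would run the assay with this positive control as it stands.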